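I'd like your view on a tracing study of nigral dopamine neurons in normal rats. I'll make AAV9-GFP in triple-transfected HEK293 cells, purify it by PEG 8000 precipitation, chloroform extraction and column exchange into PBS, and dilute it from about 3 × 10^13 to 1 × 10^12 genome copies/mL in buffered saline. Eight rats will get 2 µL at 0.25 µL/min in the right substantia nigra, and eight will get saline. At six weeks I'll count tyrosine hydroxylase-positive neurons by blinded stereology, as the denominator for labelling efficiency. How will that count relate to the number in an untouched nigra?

The count would fall only if the injection killed an appreciable share of the roughly 10,000 to 15,000 dopamine neurons on that side, or suppressed their tyrosine hydroxylase. A loss detectable by stereology would be around a thousand cells.

Carryover from purification is one candidate. Chloroform saturates water at about 8 mg/mL, so even without the column, the 30-fold dilution would leave only about 0.5 µg in 2 µL. Column exchange should lower that at least tenfold, and the remainder would diffuse away and enter the blood within minutes, far short of a sustained solvent exposure. If bovine albumin persisted at a generous 1 mg/mL in the stock, the injection would contain about 70 ng, compared with roughly 400 ng of albumin in the same volume of cerebrospinal fluid. It is foreign protein, but a single trace dose in a naive rat is unlikely to cause destructive inflammation. Residual PEG is similarly diluted and relatively inert.

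GFP overexpression can also injure nigral neurons or reduce their tyrosine hydroxylase. The dose here is 2 × 10^9 genome copies, whereas that concern mainly arises with strong expression at around 10^10 copies and above. The margin is not enormous and depends on the promoter and titre accuracy, but substantial loss by six weeks is unlikely. Mechanically, 2 µL delivered over eight minutes is ordinary for a rat and should cause only a narrow track of damage, which the saline group shares.

The count should therefore be essentially the same as in an untouched nigra and in the saline group, with any real loss probably a few percent and within stereological scatter. It is a reasonable denominator, with labelling efficiency calculated as GFP and tyrosine hydroxylase double-positive neurons divided by all tyrosine hydroxylase-positive neurons on the injected side. The uninjected left nigra provides a convenient confirmation.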